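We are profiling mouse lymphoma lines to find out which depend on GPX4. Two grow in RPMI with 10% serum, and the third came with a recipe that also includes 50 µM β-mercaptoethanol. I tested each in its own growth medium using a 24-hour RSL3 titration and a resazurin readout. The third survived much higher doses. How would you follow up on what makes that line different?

A resazurin curve arises from cells, drug and medium acting together, and your third line had a different medium. Its β-mercaptoethanol (BME) is best known for bypassing cystine transport, but it can also protect against RSL3, which acts further downstream. Searching for resistance genes now could mean chasing a recipe difference.

The evidence is limited and varies among labs, and protection in neurons may not carry over to lymphoma, so test it directly.

1. Wash each line and reseed at matched density in a common medium, with or without 50 µM BME. Dilute the drug accordingly.
2. Check vehicle-treated cells, because some mouse lymphoid lines need BME to survive.
3. Apply RSL3 for 24 hours, halving from 2 µM to below 1 nM, and include 1 µM ferrostatin-1 rescue wells.
4. Compute 100 × (treated − blank) / (vehicle − blank) separately for every line and medium, then rank lines by their BME-free EC50s.

If the third line cannot tolerate withdrawal, its survival does not establish intrinsic resistance. Knock out GPX4 while maintaining the cells in ferrostatin-1, then remove the ferrostatin-1 to test dependence.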